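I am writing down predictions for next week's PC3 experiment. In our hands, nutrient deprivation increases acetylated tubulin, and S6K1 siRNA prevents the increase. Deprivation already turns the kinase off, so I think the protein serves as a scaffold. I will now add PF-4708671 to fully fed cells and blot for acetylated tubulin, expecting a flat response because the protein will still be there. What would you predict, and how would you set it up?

I would predict that acetylation falls with dose and time, resembling your knockdown. A scaffold can depend on its own phosphorylation. Deprivation leaves S6K1 dephosphorylated at Thr389, but PF-4708671 leaves it hyperphosphorylated, a form reported to favor the nucleus. If dephosphorylated S6K1 in the cytoplasm supports acetylation, the drug removes the useful form without removing the protein.

1. Tabulate S6K1 abundance, activity, phosphorylation and location for deprivation, siRNA and drug. Treat conditions as interchangeable only when all four agree. This is the step that changes your prediction.
2. Collect a three-hour dose series, perhaps 1, 3, 10 and 20 µM, and a time course at 10 µM. Match the vehicle at every point and keep deprivation as its own arm.
3. From each lysate, measure acetylated tubulin, α-tubulin, phospho-S6, S6, phospho-Thr389 and S6K1. Let phospho-S6 tell you whether the drug worked, since a stronger Thr389 band is expected.
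4. Compute fold change as (acetylated/total tubulin with treatment) ÷ (acetylated/total tubulin in control). Your series must supply the size of the drop, as there is no accepted figure.
5. Look for lower phospho-S6 and acetylation with higher phospho-Thr389 under drug. Deprivation should lower both phosphorylation signals and raise acetylation.
6. Run knockdown and siRNA-resistant re-expression alongside, remembering that S6K2 can compensate.

A drop would not settle your scaffold idea, because the compound alters activity and phosphorylation together and could have other targets. Add it to S6K1-deficient cells to look for off-target effects, compare nuclear and cytoplasmic S6K1, and attempt rescue with kinase-dead, non-phosphorylatable and phosphomimetic variants. The outcomes of those checks are open. The need for S6K1 is reasonably supported, but the drug effect rests on limited blotting in one line, and relocation and kinase independence are still inferred.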